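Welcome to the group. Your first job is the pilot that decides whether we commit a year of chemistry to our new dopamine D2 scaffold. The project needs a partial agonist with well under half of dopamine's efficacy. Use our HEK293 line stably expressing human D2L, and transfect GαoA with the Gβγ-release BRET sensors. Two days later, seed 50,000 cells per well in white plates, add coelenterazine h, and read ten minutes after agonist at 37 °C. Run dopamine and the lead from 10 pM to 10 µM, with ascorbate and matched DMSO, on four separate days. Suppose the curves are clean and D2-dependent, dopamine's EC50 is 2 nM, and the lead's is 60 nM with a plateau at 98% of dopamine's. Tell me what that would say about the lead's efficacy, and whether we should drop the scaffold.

A plateau at 98% looks like full agonist behavior, so let's see what else could produce it. Ascorbate protects dopamine but can also affect coelenterazine chemistry, and DMSO can perturb cells. Both are matched, however, and our readout is a ratio. Optical interference from the lead would not give clean, D2-dependent curves. Degraded dopamine would mainly lose potency, which is hard to square with 2 nM. Slow binding could affect the lead's EC50 at ten minutes, but it hardly explains an inflated plateau.

Now consider the cells. Besides supplying the target, a stable line often supplies far more receptor than the response needs. D2 couples very efficiently to GαoA, and our sensors form a finite pool, so once that pool is activated, a stronger agonist cannot give more signal. Results are mixed across labs on whether weak agonists actually reach that ceiling with GαoA. Dopamine's affinity for uncoupled D2 is typically hundreds of nanomolar to micromolar, so an EC50 of 2 nM suggests substantial receptor reserve.

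Could that hide the difference we care about? If we assume a dopamine dissociation constant of 1 µM, a simple operational model gives it an efficacy parameter of about 500. The plateau is that parameter divided by one plus itself. A compound with just a tenth of dopamine's efficacy would then reach 50/51 of the ceiling, or 98%, and a true full agonist would look practically the same. The lead's 60 nM EC50 cannot separate them, because we do not know its affinity, and four days of replication would only reproduce the same ceiling.

We can therefore say that the lead is a D2 agonist, but I am confident that this pilot does not tell us whether its efficacy is above or below half of dopamine's. We should keep the scaffold and hold off on the year of chemistry. We will repeat both curves after graded irreversible receptor inactivation with phenoxybenzamine and washout, going far enough that dopamine's own maximum clearly falls, and fit them together for relative efficacy. We commit if the lead comes out well under half, and drop it otherwise.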